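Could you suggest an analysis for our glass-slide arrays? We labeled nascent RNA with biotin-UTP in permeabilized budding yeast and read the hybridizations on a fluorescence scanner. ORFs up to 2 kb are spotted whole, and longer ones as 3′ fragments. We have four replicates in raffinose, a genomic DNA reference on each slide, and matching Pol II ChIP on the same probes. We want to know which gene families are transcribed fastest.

Families of short genes may look too active even after genomic DNA normalization. Run-on labeling favors 3′ ends, and its signal can drop with length more steeply than polymerase occupancy does. Changing the scanner does not address this, and aligning your two spot types leaves the slope inside each.

1. Divide by the genomic reference, normalize, and average the slides.
2. Standardize log2 run-on and log2 ChIP to z-scores across genes present in both. Keep the run-on log2 mean and SD.
3. Split at 2 kb. In each group, smooth each assay against ORF length with lowess, initially spanning 20%.
4. Define bias as the run-on curve minus the ChIP curve at each gene's length.
5. Compare families using rate = 2^[(run-on z − bias) × SD + mean].

The approach takes ChIP's trend as true and rests on a single yeast array platform, so measure your slides' fold error as 2^(bias × SD). If it stays near one, skip the adjustment. Otherwise, confirm that adjusted values follow ChIP's trend on both sides of 2 kb.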